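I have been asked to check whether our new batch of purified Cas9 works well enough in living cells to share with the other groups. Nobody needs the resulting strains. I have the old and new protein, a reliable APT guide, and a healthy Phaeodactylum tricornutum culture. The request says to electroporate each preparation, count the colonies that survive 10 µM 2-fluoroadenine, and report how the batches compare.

Each colony will come from a cell that lost both APT alleles and then managed to grow on the drug. My counts therefore reflect the agar as well as the protein, and poor recovery could leave too few to compare.

I will put 5 µg/ml adenine in the half-salinity L1 selection plates. My instinct was to omit it, since it harms wild type and the mutants have lost their salvage enzyme. Yet it substantially raises knockout recovery without spoiling selection.

Both batches will get two drug-free days, followed by plating at several densities and at least two weeks of growth. Then I will restreak, genotype both alleles, and report colonies × fraction confirmed as edited ÷ cells plated.

The size of the benefit is not well established, so I will first divide one old-batch electroporation equally between drug plates with and without adenine. Cells given Cas9 alone should grow on neither. My viability plates and stock culture will stay on plain medium, because adenine would inhibit them.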